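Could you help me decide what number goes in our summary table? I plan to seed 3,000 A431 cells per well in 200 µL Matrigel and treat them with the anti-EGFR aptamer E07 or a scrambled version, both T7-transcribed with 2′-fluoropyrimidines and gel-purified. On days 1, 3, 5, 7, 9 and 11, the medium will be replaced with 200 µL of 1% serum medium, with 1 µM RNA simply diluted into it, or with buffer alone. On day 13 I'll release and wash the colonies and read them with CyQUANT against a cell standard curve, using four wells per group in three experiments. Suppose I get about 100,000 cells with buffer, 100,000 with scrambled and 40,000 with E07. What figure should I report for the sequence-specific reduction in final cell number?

Your scrambled RNA shares E07's chemistry, preparation and dosing, so the question is whether anything fails to cancel between them. Both carry T7-derived triphosphate ends and possible purification residues. Innate immune sensing can depend on structure, but the RNAs are gel-purified, fluorinated and untransfected, and scrambled matches buffer, so this is unlikely to explain such a large difference.

CyQUANT also responds to RNA, and E07 binds and enters cells more than the control does. However, washing removes the free material, and even a few million retained aptamers per cell weigh roughly 0.1 pg, against around 10 pg of cellular DNA. That would hide only a trivial part of the reduction.

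Diluting without a refolding step could leave some E07 inactive. That would affect its potency per micromole, but would not invalidate the effect measured under your conditions.

Report a 60% sequence-specific reduction in final cell number, calculated as 1 − 40,000/100,000 against scrambled RNA, at 1 µM on day 13. Give the spread across your three experiments, and note that scrambled RNA produced no reduction relative to buffer.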